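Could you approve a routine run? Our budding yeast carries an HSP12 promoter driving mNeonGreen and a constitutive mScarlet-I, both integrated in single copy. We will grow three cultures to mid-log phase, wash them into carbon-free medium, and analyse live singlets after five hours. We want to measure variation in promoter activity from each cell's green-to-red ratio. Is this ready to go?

Your treatment changes the whole cell, including the conditions that the reporters need to produce a signal. Whenever that happens, a change in reporting can pass for a change in biology. For example, prolonged, heavy dosing with a drug that blocks protein disposal can unexpectedly lower an introduced protein, because its messenger RNA falls for unknown reasons.

Your vulnerable step comes later, when finished protein emits light. Glucose withdrawal strongly acidifies only some cells. Although the two proteins have similar commonly quoted pKa values, mNeonGreen dims after this shift, probably through acid quenching, while mScarlet-I stays bright. Acidic cells would read low, and you could report a nonresponding population whose promoter is just as active as the rest.

Before running, put mScarlet-I behind HSP12 and revalidate it with a known stimulus, such as heat shock. Exclude doublets and budding cells, then divide red fluorescence height by forward-scatter height. Don't use green as the denominator, since acidic cells would then read high. Starve constitutive controls for both colours alongside, and confirm that red tracks scatter and that their quotient forms one peak.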